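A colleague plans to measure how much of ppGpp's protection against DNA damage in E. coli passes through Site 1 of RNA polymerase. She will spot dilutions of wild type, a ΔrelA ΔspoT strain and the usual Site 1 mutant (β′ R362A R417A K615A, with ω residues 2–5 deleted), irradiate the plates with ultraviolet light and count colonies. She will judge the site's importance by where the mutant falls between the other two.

Change the Site 1 strain to β′ K615A I619A D622A Q623A (KIDQ), with ω intact. The usual allele loses comparatively little survival after irradiation, so her plan would understate the site's importance. KIDQ cells are almost as sensitive as cells without ppGpp, mainly because their elongating polymerase has no appreciable binding or response to it. The usual allele may still hold ppGpp through the guanine contacts it retains, or KIDQ's slightly faster elongation may account for some of the difference.

She should plate wild type, KIDQ, ΔrelA ΔspoT and KIDQ in the ΔrelA ΔspoT background, choosing doses at which all four give countable colonies. KIDQ should come close to the null, though a little short at low doses, and the combined mutant should be no more sensitive than the null. Before drawing anything from a mild phenotype, she needs to measure that polymerase's ppGpp binding or ppGpp-induced pausing beside wild type.

I would approve the experiment once both KIDQ strains are on the plates.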